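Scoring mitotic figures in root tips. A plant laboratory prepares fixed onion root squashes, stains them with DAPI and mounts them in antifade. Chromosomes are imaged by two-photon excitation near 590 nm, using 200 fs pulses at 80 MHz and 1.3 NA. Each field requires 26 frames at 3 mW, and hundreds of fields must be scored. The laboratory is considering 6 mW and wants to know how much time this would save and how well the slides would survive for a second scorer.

The relevant cost is bleaching per finished image. When power is multiplied by r, this changes by r^(b−s), where b and s are the exponents for bleaching and signal. Taking b = 3 and s = 2 predicts eightfold faster fading and double the cost, but cubic behaviour cannot be presumed for a DNA stain.

Better starting values for mounted DAPI at this wavelength are s ≈ 1.7 and b greater than 1 but at most 2. Doubling power then fades each frame two to four times faster and cuts 26 frames to about eight. The cost becomes roughly 0.6–1.2 times its former value, with the larger figure used for planning.

These values are provisional and need confirming on the squashes themselves. Image unexposed fields at 3, 4.5 and 6 mW, allowing for laser drift. Plot signal per frame, S, and initial fading rate, k, against power on logarithmic axes to obtain s and b, excluding any flattened signal region from the fit for s. Select the fastest setting with an acceptable measured k/S, and verify that chromosomes remain undamaged and score alike at equal counts.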